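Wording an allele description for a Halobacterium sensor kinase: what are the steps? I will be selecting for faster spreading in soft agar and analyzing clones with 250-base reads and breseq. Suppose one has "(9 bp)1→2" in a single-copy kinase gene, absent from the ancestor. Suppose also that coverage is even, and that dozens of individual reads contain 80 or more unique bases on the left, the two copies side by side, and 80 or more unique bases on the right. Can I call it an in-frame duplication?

Yes, that is a nine-base tandem duplication, and you can annotate it in the ordinary way.

The notation does mislead in some Halobacterium short-read data. Many insertion sequences duplicate about 8–11 bp of target DNA, and breseq can show only that repeat when an element of a kilobase or more lies between the copies. In those cases, a read coming from either flank passes through one copy and continues into the element. It cannot reach the other flank.

Your description includes the deciding fact, which is that single reads contain both copies and both unique flanks. They show the complete structure of the site, with nothing between the copies. That holds however the reference is annotated and wherever reads from repeated elements happen to map.

To write up the allele:

1. Take the replicon and coordinates from the breseq entry, and state the accession and version of the reference so that others can find the same position.
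2. Convert the position to a coordinate within the kinase coding sequence, allowing for the strand on which the gene lies.
3. Add the second nine-base copy directly after the first in your working sequence. Where several placements give the same result, use the alignment convention you use for your other indels.
4. Translate the edited gene. Nine bases preserve the reading frame and add three codons, and the translation tells you what those codons specify, including the one across the new junction.
5. Record the DNA change and the predicted protein change together, along with the clone name and the fact that the ancestor lacks the mutation.
6. Count the event with the small indels in any summary of mutation types, with a net gain of nine bases.

In your table, enter it as "9 bp in-frame tandem duplication in the sensor kinase gene" and move on to the next call.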